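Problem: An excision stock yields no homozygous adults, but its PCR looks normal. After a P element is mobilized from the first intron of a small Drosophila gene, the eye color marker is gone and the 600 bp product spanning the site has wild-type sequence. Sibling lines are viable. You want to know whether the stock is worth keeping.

Possible cause: The gene may carry an insertion or deletion of just a few bases, 1–2 kb from where the element was. Your product does not reach that far, and one that did would look normal on a gel.

Action: Keep the stock, marked "site intact, flanks unsequenced, cause undetermined."

1. Rebalance over a GFP balancer and extract DNA from nonfluorescent embryos.
2. Tile overlapping amplicons over at least 2 kb in each direction, extending them to include the promoter and entire transcript.
3. Sequence all of them, whatever their size.
4. Do the same for the parental insertion stock, background strain and other alleles. The reference genome cannot tell you which variants are new.
5. Confirm each change unique to the mutant in a fresh PCR, even if it is non-coding.

Verification: Failure to complement a spanning deficiency and independent alleles implicates the locus, and transgenic rescue confirms the gene. If the locus is implicated but the sequence is unchanged, search farther out. Complementation of the deficiency points elsewhere. Evidence for distant lesions is sparse, so let these crosses guide you.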